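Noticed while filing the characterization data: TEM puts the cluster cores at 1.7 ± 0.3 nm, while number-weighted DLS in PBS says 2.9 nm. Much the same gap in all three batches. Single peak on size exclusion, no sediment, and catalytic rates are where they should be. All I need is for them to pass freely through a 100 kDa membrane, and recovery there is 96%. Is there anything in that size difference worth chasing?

No, that gap is what you'd expect, and the clusters already do what you need.

TEM shows the gold core, because the organic coating gives very little contrast. DLS measures the hydrodynamic diameter, which includes the ligands and the water moving with them. Your 1.2 nm difference amounts to 0.6 nm on each side, which is very reasonable for a small, hydrated ligand.

Your other results support that reading:

- The same gap in three batches fits a reproducible coating.
- A single size exclusion peak, no sediment and normal catalytic rates give you no reason to suspect aggregation.
- Recovery of 96% directly demonstrates free passage. A globular 100 kDa protein has a hydrodynamic diameter of roughly 8 nm, so you have plenty of clearance, and the remaining 4% is in line with ordinary holdup and measurement error.

File the two values as "core diameter by TEM" and "number-weighted hydrodynamic diameter by DLS in PBS" so that nobody later mistakes them for a disagreement. Quote the 2.9 nm figure when discussing membrane passage, and carry on using the batches.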